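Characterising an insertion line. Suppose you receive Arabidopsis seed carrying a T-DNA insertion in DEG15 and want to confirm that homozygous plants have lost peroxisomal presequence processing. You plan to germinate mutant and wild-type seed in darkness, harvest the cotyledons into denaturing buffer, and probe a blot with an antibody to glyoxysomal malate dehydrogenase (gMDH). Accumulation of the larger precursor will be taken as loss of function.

This is a sound test. Maturation of gMDH is ambiguous when an enzyme preparation is mixed with the precursor in vitro, because an unrelated protease can reportedly make the same cut. Such assays need thiolase and citrate synthase precursors as well. Here, however, processing takes place inside dark-grown Arabidopsis cotyledons, where it requires DEG15 and agrees with thiolase processing. The single antibody is enough.

1. Identify homozygous plants by PCR and use their seed. A pool containing seedlings with a working allele would contribute mature protein.

2. Surface-sterilise and stratify mutant seed together with wild type of the same accession. Give a short light treatment to promote germination, then grow both in darkness for the same period.

3. Collect the cotyledons and grind them promptly in SDS sample buffer. Heat the samples and spin out debris, so that the extract preserves the forms present in the tissue.

4. Load similar amounts of protein in neighbouring lanes, with size markers. The presequence adds only a few kilodaltons, so run the gel far enough to separate the two forms.

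5. Transfer the proteins, stain the membrane to check loading, and probe for gMDH. Use an exposure at which neighbouring bands remain distinct.

6. Locate mature gMDH in the wild-type lane and compare the mutant with it. Precursor in place of mature protein shows loss of processing. A mixture suggests residual function or mixed seed, and calls for another look at the genotype. A lane with neither band should be repeated.

If the homozygous line shows the precursor in place of the mature form seen in wild type, record it as lacking DEG15-dependent processing and use it in the planned experiments.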